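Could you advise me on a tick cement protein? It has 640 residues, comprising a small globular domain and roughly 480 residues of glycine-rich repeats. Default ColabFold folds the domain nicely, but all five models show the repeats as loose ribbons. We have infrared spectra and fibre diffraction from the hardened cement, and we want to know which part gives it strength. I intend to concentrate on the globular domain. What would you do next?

Keep the repeats until you have seen their alignment. ColabFold's MMseqs2 search can cover a globular domain while missing nearly everything that matches adjacent low-complexity sequence. Coil often follows, and five models built from that alignment share its weakness.

First, plot the number of non-gap sequences at each position. If it collapses over the repeats, search the whole unmasked protein with Jackhmmer against UniRef90, small BFD and MGnify. This can yield hundreds of times more sequences. Merge the hits, initially requiring 50% query coverage and 20% identity, and lower the coverage cutoff if your small domain loses its homologues. Check that the repeats themselves gained depth.

Then predict five models with eight ensemble passes, relax them with Amber, and repeat the run independently. A recurring topology deserves testing even at a pLDDT near 50, so simulate its diffraction and compare that with your cement pattern. Report both searches. Support for this approach is thin, the added hits may share only composition, and AlphaFold2 can invent solenoids.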